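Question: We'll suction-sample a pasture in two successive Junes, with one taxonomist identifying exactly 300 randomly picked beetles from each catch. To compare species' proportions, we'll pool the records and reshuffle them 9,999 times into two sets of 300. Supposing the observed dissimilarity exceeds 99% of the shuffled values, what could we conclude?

Best answer: Inconsistent naming often mimics turnover, but you have one taxonomist throughout.

Your reference distribution draws on both sides of a possible change. That does harm when the reference is subtracted as noise from a change it already contains. In biomass monitoring, a shuffle that preserves yearly totals can reproduce a whole decline and so erase it.

You, however, are testing proportions in fixed counts and subtracting nothing. If the catches have the same proportions, the year labels on randomly picked beetles are interchangeable, which is exactly what a permutation test requires. Run it as planned. That result would show, at about the 1% level, that relative abundances differed between the two catches. Report it in those terms, since fixed counts say nothing about total abundance.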